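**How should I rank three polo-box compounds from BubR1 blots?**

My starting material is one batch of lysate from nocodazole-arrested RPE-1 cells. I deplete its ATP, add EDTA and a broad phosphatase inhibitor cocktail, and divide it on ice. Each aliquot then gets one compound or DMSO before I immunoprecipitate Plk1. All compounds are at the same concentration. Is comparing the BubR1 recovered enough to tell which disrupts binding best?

Yes, that comparison suits your experiment. Subtract the control-IgG background from each BubR1 band and divide by the Plk1 in the same precipitate. Divide that value by the DMSO value and subtract the result from one. Rank the compounds on this fractional loss, keeping incubation and wash times identical, and repeat with independent lysates.

The time to worry about BubR1 is when compounds are given to intact mitotic cells. Its docking site is made by Cdk1, whose activity probably falls when Plk1 is inhibited, so a third or more of the signal can disappear without any competition. There you would measure phosphorylated PBIP1/CENP-U and include a compound-resistant Plk1 bait. Not every lab sees this effect, so it needs checking in whichever cells you eventually treat.

You add the compounds after lysis, to cold, ATP-depleted aliquots with phosphatases inhibited. Cdk1 has already stopped working in all of them, leaving no feedback for a compound to disturb. A glance at BubR1's mobility shift in your routine input lanes will help confirm that they match.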